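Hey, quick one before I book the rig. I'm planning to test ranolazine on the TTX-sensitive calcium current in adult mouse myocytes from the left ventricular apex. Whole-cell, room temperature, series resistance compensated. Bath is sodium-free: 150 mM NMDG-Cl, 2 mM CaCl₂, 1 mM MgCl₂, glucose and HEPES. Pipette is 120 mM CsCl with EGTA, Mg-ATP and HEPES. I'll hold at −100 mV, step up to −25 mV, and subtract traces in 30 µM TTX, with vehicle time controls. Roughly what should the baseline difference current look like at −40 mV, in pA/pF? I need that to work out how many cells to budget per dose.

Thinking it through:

My starting expectation is a small, transient inward current, perhaps around 1 pA/pF, carried by calcium through cardiac sodium channels. Holding at −100 mV should leave many channels available, and 30 µM TTX should block most of them. L-type current is small at −40 mV, and the subtraction and time controls cover its rundown.

Could the difference current instead be absent or outward? TTX removes everything passing through the channel, so I need to consider both solutions. NMDG is effectively impermeant, but cesium permeates sodium channels slightly. That hardly matters beside a normal sodium current, but here 120 mM internal cesium, with none outside, opposes just 2 mM calcium.

A constant-field estimate at −40 mV gives an outward term of about 50 times the cesium permeability and an inward term of about 13 times the calcium permeability. They cancel if calcium is roughly four times as permeant as cesium. Both pass poorly, so that ratio is quite plausible, although interactions within the pore make the calculation crude. Stepping toward −25 mV would favor cesium further. Even if the net current stayed inward, ranolazine would be acting on a small remainder of two opposing fluxes.

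With these solutions, my best guess at −40 mV is therefore near zero, within a few tenths of a pA/pF, and possibly outward. I am fairly confident that cesium will contaminate the measurement, but much less sure of the net size or sign, so I would not budget cells from it.

I would replace the pipette cesium with NMDG and book a pilot of about five cells, then calculate cells per dose from the inward amplitude and variance measured there.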